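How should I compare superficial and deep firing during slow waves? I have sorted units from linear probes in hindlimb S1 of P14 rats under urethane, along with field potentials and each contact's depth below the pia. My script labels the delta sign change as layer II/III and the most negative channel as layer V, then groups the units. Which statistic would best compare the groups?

Fix the groups before choosing a statistic, because your script uses adult landmarks. At P14, delta reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. Layer thickness is nearly adult, but middle-layer synaptic currents are immature, so scaling will not help. Your superficial group probably includes layer IV–V cells, and your layer V group probably includes layer VI cells.

Reassign units using depth below the pia and marked tracks corrected for shrinkage. Use the reversal only after calibrating it at this age. Then compare firing rates with paired differences within animals.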